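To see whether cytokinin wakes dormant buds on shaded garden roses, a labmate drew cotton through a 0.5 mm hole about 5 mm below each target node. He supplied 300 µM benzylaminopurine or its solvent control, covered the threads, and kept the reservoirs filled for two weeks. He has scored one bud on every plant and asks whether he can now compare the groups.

He can go ahead. Cotton wicks become unreliable with concentrated sugar, which can crystallize on them at 300 mM or more despite covering, and which should enter through a cut leaf rachis instead. His solution is a hormone at 300 micromolar, a thousandth of that concentration, so the wick was the right choice. He should compare the proportions of growing buds in the treated and solvent groups, report the difference with a confidence interval, and state the light level used. Nothing about his feeding route calls for a repeat.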